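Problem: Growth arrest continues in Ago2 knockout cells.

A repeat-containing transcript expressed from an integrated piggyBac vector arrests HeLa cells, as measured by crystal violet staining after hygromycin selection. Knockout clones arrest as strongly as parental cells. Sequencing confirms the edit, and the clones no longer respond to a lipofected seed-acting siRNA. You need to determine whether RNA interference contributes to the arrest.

Repeat the assay with positive controls expressed from piggyBac. Use two or more validated seed-acting shRNAs and a scrambled hairpin, keeping hygromycin treatment and staining day unchanged. Check RNA levels, and normalize staining to the corresponding negative control in each genotype.

Lipofection can give false reassurance, because removing Ago2 may block an siRNA's seed effect without blocking expressed hairpins. Not every laboratory sees this, so run the siRNA alongside to check your clones.

**If the hairpins stop working and the transcript still arrests cells,** you have evidence against RNA interference.

**If the hairpins keep working,** this knockout cannot answer the question. Record that Ago2 is not required and that interference remains possible but unproven. Delete Ago1 and Ago3 in addition, rerun the hairpins and measure Ago4. Try a different cell line as well.

Avoid using Drosha or Dicer knockouts as interference-free substitutes. Transcript fragments can enter Argonautes without either enzyme, and seed-driven arrest may even become stronger.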